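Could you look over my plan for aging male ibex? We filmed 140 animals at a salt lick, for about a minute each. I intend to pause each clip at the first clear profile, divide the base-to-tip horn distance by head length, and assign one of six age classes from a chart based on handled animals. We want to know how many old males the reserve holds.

Search each whole clip, even when the first profile looks excellent. Tilt is hard to see without neighboring frames, and it multiplies apparent length by the cosine of the angle out of the image plane. At 25 degrees, a horn loses about a tenth of its length, so old males can slip into younger classes.

Compare many frames and measure the one where the horn lies most nearly perpendicular to your line of sight. Where only one view exists, merge the classes into broad groups and report that ages probably skew young.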